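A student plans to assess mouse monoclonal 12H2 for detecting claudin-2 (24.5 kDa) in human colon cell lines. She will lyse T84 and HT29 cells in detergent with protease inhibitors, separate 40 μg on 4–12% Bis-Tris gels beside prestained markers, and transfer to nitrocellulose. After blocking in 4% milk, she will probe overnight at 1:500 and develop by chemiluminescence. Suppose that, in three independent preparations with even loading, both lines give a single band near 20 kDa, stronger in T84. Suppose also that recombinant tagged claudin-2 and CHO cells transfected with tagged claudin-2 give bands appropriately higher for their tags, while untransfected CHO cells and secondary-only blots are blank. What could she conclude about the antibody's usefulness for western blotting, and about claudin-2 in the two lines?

She could conclude that 12H2 is suitable for western blotting of human claudin-2 at 1:500 under these conditions, and that both lines express the protein, with more per microgram of extracted protein in T84 than in HT29.

The recombinant protein shows that the antibody recognises claudin-2. The signal in transfected CHO cells, absent from untransfected cells, shows that it does so selectively in a lysate, and the blank secondary-only blots exclude binding by the detection antibody. A single band in three evenly loaded preparations makes both the detection and the difference between lines reproducible.

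Does it matter that the band runs near 20 kDa rather than 24.5 kDa? It would if the position were inconsistent with authentic claudin-2. However, small, hydrophobic membrane proteins often migrate faster than their sequence predicts, and prestained markers give only approximate sizes. The tagged proteins also run higher by the amount expected for their tags, which supports the assignment. She can therefore report the band as claudin-2, with an apparent mass of about 20 kDa.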